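Matching harvest temperatures might persuade you that two boxes of insect larvae were reared equally warm. However, bulk moist feeds heat themselves on different schedules, probably through microbial activity and larval growth. One can overheat midway, leaving no trace in the final reading.

Late samples also flatter mouse testes after deletion of a gene that sperm precursors need. Deficient cells die, and cells that escaped deletion make the remaining population look healthier. Both endpoints conceal a history of large differences.

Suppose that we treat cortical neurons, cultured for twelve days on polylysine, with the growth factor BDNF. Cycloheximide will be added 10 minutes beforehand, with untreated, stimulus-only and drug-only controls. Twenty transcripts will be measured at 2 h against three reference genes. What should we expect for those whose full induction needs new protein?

This design also allows a long, unrecorded period in which differences can shrink. The cultures with and without drug correspond to the two boxes, and early inhibition to the temperature gap. No cells need die, as they do in the testis, so counting survivors is no safeguard.

Suspect that some dependent transcripts will look resistant and be misfiled. In endothelin-stimulated cardiomyocytes, inhibition of 20–80% at 1 h can disappear by 2 h, probably through stress signalling and lost feedback. Neurons need their own check, because late resistance does not establish an immediate early transcript, even when cycloheximide alone does little.

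1. Map induction at 0.5, 1, 2 and 4 h.
2. Measure all four conditions at each first rise and later.
3. Reserve "immediate early" for inhibition consistently below 20%.
4. Record an early loss of 20–80% as probable second phase, regardless of recovery.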